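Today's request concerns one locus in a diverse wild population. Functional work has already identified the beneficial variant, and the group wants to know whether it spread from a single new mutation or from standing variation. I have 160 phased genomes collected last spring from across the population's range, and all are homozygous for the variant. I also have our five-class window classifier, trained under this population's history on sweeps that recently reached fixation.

Does the training match this case? It wouldn't if the allele were still spreading, since such classifiers tend to call centered partial hard sweeps linked, rarely soft, and then need partial-sweep classes. Evidence on that is mixed, and I would check it by simulation. But every sampled chromosome carries this variant, so the sweep is complete and five classes are appropriate.

I'll center the window on the variant, compute the usual statistics and run the existing classifier. Then I'll report its call alongside the held-out rates of confusing hard and soft sweeps.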